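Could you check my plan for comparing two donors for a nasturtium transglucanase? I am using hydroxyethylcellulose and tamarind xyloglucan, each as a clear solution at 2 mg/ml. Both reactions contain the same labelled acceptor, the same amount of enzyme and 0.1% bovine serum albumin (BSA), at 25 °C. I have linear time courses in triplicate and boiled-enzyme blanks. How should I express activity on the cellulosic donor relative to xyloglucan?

You can take the ratio directly. Low BSA becomes a concern with insoluble cellulose, such as paper or cotton, where enzyme probably sticks to fibres and activity can be underestimated. Both your donors are in solution, so there are no fibres to retain it, and your usual mix is suitable. Subtract the matching blanks, fit product against time for each replicate, and divide the mean hydroxyethylcellulose slope by the mean xyloglucan slope. Give that ratio with its uncertainty, stating the donor concentrations, temperature and BSA level to which it applies.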